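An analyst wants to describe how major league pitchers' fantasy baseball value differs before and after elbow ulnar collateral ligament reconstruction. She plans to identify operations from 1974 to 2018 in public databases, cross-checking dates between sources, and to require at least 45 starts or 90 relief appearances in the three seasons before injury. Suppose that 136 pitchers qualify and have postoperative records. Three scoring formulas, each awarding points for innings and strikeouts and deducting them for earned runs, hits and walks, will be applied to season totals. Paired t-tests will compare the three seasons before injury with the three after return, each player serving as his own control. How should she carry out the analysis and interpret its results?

Let's start with what the points measure. Totals rise with playing time, so we could see a drop even if every inning were pitched just as well. That contribution could be large, but a pitcher who plays less really is worth less to a fantasy team. We keep totals as the outcome and use innings and points per inning to explain them.

Next we look at who gets in. We demand a substantial workload before injury but not afterward, so some regression toward the mean is expected, and everyone is several years older on return. Together these could rival any surgical effect, while omitting those who never return flatters recovery. This limits causal claims, but her aim is descriptive.

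So we can proceed with the paired tests. We average each pitcher's three seasons on each side, prorate strike years and 2020, fix a rule for partial seasons, and count unplayed seasons after return as zero. We report mean changes with 95% intervals, showing starters and relievers separately and treating the three formulas as closely related views of one result. We should expect lower totals, largely from fewer innings, and read that as the change among established pitchers who returned. Attributing it to injury or surgery would require comparable uninjured pitchers.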